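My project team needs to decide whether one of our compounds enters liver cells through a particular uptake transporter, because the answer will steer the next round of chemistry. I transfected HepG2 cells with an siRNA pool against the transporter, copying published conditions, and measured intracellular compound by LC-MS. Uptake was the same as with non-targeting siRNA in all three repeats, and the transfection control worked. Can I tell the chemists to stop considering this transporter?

You cannot tell them that yet. Unchanged uptake is also what you would see if your cells never had the transporter, and HepG2 expresses several hepatic uptake transporters far more weakly than liver does. Published transfection conditions say little about abundance.

Find vehicle or untreated HepG2 samples in the supplements of several RNA-seq papers on unrelated topics. Convert the transporter to parts per million by dividing its value by the protein-coding sum and multiplying by 1,000,000. Use TBP in the same sample to confirm that modest transcripts were captured. Agreement below roughly one part per million means there was probably nothing to silence.

Check your culture beside human hepatocyte RNA by intron-spanning qPCR, including blanks without template and without reverse transcriptase. Compare unnormalized Ct values for the transporter and TBP.

If expression is negligible, report the experiment as uninformative and repeat it only in cells shown to express the transporter. Alternatively, compare overexpression with empty vector, which shows whether it can carry the compound, though not whether liver depends on it. If expression is clear, confirm protein depletion before advising the chemists.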